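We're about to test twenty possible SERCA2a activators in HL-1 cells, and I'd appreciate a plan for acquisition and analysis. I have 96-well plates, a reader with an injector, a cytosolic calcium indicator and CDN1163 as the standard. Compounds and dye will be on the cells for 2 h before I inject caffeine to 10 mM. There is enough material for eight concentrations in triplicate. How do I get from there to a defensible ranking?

The key is to score against vehicle and check recovery in every well. CDN1163 raises the peak, but increasing doses can also take half-decay from several seconds to something approaching a minute. Caffeine keeps RyR2 open, so that decay mainly reports the Na⁺/Ca²⁺ exchanger (NCX), and activators can fill the store without changing it. Slower clearance exaggerates area, late fluorescence and possibly the peak. Calling CDN1163 100% could therefore shortchange your best compounds.

1. Pilot vehicle and your top CDN1163 concentration, allowing two to three minutes, and set the run length accordingly. Evidence for the slowing covers just one cell line, dye and incubation time, so see how large it is in your hands.

2. Put vehicle and a CDN1163 series on every plate. A dose-dependent rise in its amplitude shows that the plate works.

3. Collect 10 s of baseline, inject, and read at least every 2 s. Leave the caffeine in and do not pace, since SERCA contributes to decay after washout and in paced transients.

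4. Compute ΔF = peak − baseline, then 100 × ΔF / mean vehicle ΔF for that plate. A response about half again as large as vehicle can be worthwhile.

5. Find the time from the peak to baseline + ΔF/2. If the recording ends first, enter a lower bound.

6. Graph amplitude and half-decay against concentration, and label markedly slowed doses as confounded. Start at twice the vehicle half-decay, an unvalidated threshold that you should tune to your replicates.

7. Order compounds by maximal amplitude and EC₅₀ using the remaining doses. Omit EC₅₀ when there is no plateau, and list bell-shaped responses separately.

8. Retest hits for thapsigargin-sensitive activity in an NADH-coupled ATPase assay on cardiac microsomes, because reduced RyR2 leak could in principle also increase loading. Potencies and order may shift considerably.

Describe any long tails as slowed clearance unless you have measured NCX directly.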